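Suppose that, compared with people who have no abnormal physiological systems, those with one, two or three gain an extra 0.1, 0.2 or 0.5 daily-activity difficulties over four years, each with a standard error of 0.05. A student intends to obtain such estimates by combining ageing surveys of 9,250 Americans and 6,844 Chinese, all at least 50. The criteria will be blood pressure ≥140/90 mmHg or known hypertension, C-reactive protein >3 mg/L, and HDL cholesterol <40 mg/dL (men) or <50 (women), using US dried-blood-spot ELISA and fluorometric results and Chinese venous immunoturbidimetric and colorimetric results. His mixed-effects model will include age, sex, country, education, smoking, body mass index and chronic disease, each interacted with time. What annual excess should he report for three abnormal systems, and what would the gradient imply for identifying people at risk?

An extra 0.5 difficulties over four years is 0.125 per year, with a standard error of 0.0125. The corresponding figures for one and two abnormal systems are 0.025 and 0.05 per year.

Could the different assays manufacture this gradient? Dried blood spots and venous samples may put different proportions of people over the cutoffs, which would mislead if the country with more apparent abnormalities also declined faster for unrelated reasons. However, the model includes country and its interaction with time, so that difference is absorbed and the gradient comes from comparisons within countries, where people share an assay. Remaining misclassification near the cutoffs would tend to blur neighbouring groups, and has no evident way to create so large a rise.

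He should therefore report an excess of 0.125 difficulties per year (95% confidence interval about 0.10 to 0.15) relative to people with no abnormal systems. Disability accumulates faster as abnormalities increase, with the largest step between two and three, so people with all three are the clearest group to prioritise for monitoring and prevention.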